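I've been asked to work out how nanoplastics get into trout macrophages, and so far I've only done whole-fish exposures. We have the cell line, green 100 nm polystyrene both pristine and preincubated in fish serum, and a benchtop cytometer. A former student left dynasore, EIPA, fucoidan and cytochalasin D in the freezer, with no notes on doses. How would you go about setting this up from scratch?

I'd establish a clean uptake measurement first, then add inhibitors. Seed about 200,000 cells per well in 24-well plates and work at the line's usual temperature, typically 18 to 20 °C. Try both particle types at 5, 20 and 50 µg/mL for 0.5, 1, 2 and 4 hours, and choose a condition with a clear signal that is still rising linearly. Expose in serum-free medium, or your pristine particles will acquire a coating too. Wash excess serum from the coated ones, match doses by fluorescence and check aggregation by DLS if possible. Dialyse the stock if it contains azide or surfactant.

To read uptake, wash three times with cold PBS, detach, and record median fluorescence from 10,000 live single cells, using a far-red viability dye. Include untreated cells, exposure on ice to estimate surface binding, and particle-free filtrate to catch leached dye. Use ice because trout cells can still endocytose at fridge temperature.

Reasonable starting doses are 80 µM dynasore for dynamin-dependent uptake, 25 to 50 µM EIPA for macropinocytosis, 2 to 5 µM cytochalasin D for actin dependence and 100 µg/mL fucoidan for scavenger receptors. These come from mammalian work, so also test half and double, keeping viability above about 90%. Pretreat for 30 minutes, leave the inhibitors in during exposure and match DMSO, ideally at 0.2% or less. Replace any stock of uncertain concentration, and remember that serum weakens dynasore.

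Check that the drugs work in your cells, using labelled transferrin for dynasore, 70 kDa dextran for EIPA, zymosan for cytochalasin and acetylated LDL for fucoidan. Mammalian transferrin may bind poorly, so confirm its uptake first.

Then run both particle types together in triplicate on three days, normalising each to its own vehicle. Interpret the overall pattern, since the drugs overlap: inhibition by both EIPA and cytochalasin, for example, suggests macropinocytosis. High fucoidan doses can raise uptake of some bare particles in mouse macrophages. That may not apply to polystyrene in trout cells, but if your pristine signal rises, an unchanged coated signal could be hiding receptor blockade. Confirm internalisation by confocal microscopy, and try inhibitor pairs if none works alone.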